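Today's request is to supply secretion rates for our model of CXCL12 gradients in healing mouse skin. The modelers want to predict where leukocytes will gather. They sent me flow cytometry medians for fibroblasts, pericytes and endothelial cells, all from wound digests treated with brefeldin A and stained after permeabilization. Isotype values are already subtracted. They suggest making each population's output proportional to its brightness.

Every median comes from permeabilized cells, so it includes CXCL12 captured on their surfaces. Neither brefeldin nor isotype subtraction removes that contribution. I could end up modeling a sink as a source.

I will request fresh, split digests, with one half stained cold and intact and the other after permeabilization, using identical antibody and settings. Subtracting surface from total, each corrected for its own background, gives me approximate internal signal. I will assign sources only where qPCR on sorted populations agrees, and tell the modelers that these values still are not secretion rates.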